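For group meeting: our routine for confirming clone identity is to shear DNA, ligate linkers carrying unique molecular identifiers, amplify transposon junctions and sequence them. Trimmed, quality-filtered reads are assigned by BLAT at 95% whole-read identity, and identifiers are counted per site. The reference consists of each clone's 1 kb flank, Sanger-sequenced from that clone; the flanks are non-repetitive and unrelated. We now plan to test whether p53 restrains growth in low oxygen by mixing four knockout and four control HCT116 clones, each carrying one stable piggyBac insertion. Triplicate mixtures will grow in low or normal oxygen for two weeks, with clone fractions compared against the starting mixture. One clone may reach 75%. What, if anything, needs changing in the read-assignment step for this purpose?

Confirming identity requires only that enough reads reach the correct reference. Measuring fractions also requires that molecules are rarely credited to the wrong clone, and that losses do not distort comparisons between samples.

The first risk is unequal rejection at the 95% threshold. Against a generic genome, variants in one flank could use up the mismatch allowance and selectively remove that clone's reads. Here each reference was sequenced from the clone itself, so such differences are already included. Trimming removes the non-genomic sequence that would lower whole-read identity, and a 100-base read can carry five mismatches, well above the error expected after quality filtering. Two weeks of growth will add negligible sequence divergence, even in mismatch-repair-deficient HCT116.

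The second risk is misassignment, which matters more in a mixture because a small leak from a dominant clone could inflate a rare one. However, the eight flanks are unrelated and non-repetitive, so sequencing errors cannot plausibly make a read from one match another at 95% over its whole length. The same requirement rejects reads containing substantial parts of two flanks.

The third risk is incomplete reference coverage. Junction reads begin at the insertion, and 1 kb accommodates ordinary short reads. Each clone has one stable insertion, so there are no additional sites to miss. Any constant clone-specific difference in recovery cancels when clone-to-clone ratios are compared with those in the starting mixture.

The remaining risk is the uneven abundance. BLAT assigns each read independently, so a clone at 75% is treated exactly as it would be at 12.5%. The other seven would share 25%, averaging about 3.6% each. For illustration, 10,000 counted molecules would give about 360 per minor clone, with a sampling error near 5%. Counting is also based on identifiers rather than shear positions alone, so it is not capped by the limited number of distinct fragment ends, and amplification duplicates are collapsed.

The conditions that make assignment reliable for single clones therefore still hold in the mixture, and none of these risks is expected to distort the comparison between oxygen levels. The read-assignment step should be used unchanged.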